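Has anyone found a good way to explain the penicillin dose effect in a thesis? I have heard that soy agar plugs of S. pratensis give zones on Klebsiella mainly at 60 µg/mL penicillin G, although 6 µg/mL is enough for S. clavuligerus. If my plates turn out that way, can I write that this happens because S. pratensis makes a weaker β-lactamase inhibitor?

Those plates would not establish the cause. A weak or scarce inhibitor might leave enough enzyme working to protect the lawn at the lower dose, but the compound's stability, uptake or kinetics could also be responsible. Offer these as possibilities and be firm about the practical consequence. I would write: "Screening only at 6 µg/mL can overlook S. pratensis despite a working S. clavuligerus control. Isolates should therefore be tested at 0, 6 and 60 µg/mL penicillin G before being scored as negative for a given medium and culture age."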